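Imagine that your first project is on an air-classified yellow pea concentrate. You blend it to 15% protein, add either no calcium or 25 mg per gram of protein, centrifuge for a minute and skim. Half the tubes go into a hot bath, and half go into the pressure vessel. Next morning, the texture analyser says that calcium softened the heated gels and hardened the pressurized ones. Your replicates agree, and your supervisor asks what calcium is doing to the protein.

Before you draw any molecules, fetch a knife. Blending put air into that suspension, and calcium may have set it just enough to stop the air leaving. A storage modulus of a few tens of pascals can do that, despite your centrifuge. In the bath, little bubbles join into cavities where cracks begin. Under pressure, they shrink. This happens in every replicate, so agreement won't protect you.

Cut gels from all four treatments and photograph the faces. Next, put matching slices on a rough rheometer plate, find the linear strain range, and compare storage moduli at one frequency. You are barely deforming the sample now, so cavities count for less.

Did hardness fall while the modulus held and cavities grew? Then suspect defects. Did both fall, with no cavities? Then you may propose a weaker network. Did both rise? That supports reinforcement, though it doesn't prove calcium bridges.

The link between cavities and softness rests on visual evidence, so test it by removing the air before you stir in the calcium.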